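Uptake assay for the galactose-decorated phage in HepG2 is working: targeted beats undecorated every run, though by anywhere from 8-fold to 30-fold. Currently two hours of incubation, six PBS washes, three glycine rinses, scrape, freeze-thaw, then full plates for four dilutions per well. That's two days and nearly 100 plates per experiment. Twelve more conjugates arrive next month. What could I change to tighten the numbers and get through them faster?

Replace scraping and freeze-thaw with lysis in the well, and replace most full plates with spot titers. First, check the raw titers from past runs. If the undecorated counts swing while targeted counts hold, your spread comes mostly from background or counting noise. If targeted counts swing, suspect the cells, conjugate batch or incomplete stripping.

1. Lyse in 200 µL of 0.5% Triton X-100 in SM buffer per 24-well well for 15 minutes with shaking, which avoids uneven scraping. Confirm that your phage tolerates it.
2. Dilute in a 96-well plate with a multichannel and run 10 µL drops down tilted square lawns. One plate can hold several samples. For low-count controls, use one full plate at the right dilution, aiming for about 100 plaques, which gives 10% counting error.
3. Standardize the cells, since asialoglycoprotein receptor levels vary with culture state. Seed a well-dispersed suspension on collagen, around 1.5e5 per well, 48 hours ahead, within a narrow passage range. Keep calcium in the binding medium because the receptor needs it.
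4. Wash on ice and time the glycine rinses. Titer successive washes once, and drop to three or four PBS washes if the later ones add nothing.
5. Check the strip, since acid can damage cells and leave surface phage that counts as uptake. Titer matched cells gently detached without lysis, and subtract that count if it is small. If it is a large share of the lysed titer or the cells look damaged, try displacing the phage with repeated incubations in excess free galactose or asialofetuin instead. Multivalent phage may resist competition, so confirm that cells loaded at 4 °C strip to background before switching.
6. Titer each input on the day, because conjugation can reduce infectivity. Report percent of input and performance relative to your current conjugate, included in every run from one aliquoted batch. Average the ratios on a log scale.

Run the old and new methods side by side once before the conjugates arrive, keeping the two-hour incubation. Then screen all twelve together in triplicate on three separate days, with both controls on every plate. Confirm the best few with asialofetuin competition during the incubation to show that uptake depends on the receptor.

If plating is still the bottleneck, or the conjugates differ greatly in infectivity, qPCR is the better screen. It also counts inactivated phage, so keep plaque assays for the finalists.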